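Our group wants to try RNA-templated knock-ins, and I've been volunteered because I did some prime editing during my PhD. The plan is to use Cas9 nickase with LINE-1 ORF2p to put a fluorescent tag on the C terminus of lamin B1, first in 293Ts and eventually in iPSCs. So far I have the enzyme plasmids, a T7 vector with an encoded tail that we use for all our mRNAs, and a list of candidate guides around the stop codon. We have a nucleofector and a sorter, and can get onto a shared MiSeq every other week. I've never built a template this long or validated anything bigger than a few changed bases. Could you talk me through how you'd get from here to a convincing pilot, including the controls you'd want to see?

I'd reproduce a published insertion in 293Ts first, then try LMNB1.

1. Lamin B1's C-terminal CAAX motif is farnesylated and cleaved, so a tag there will disrupt processing. I'd move to the N terminus before ordering, then test guides and choose an efficient pair flanking the start codon.
2. Build a promoterless, in-frame tag and linker, flanked by primer binding sites matching the nicks. Start both near 30 nt. With short, prime editing lengths, ORF2p seems to prime on the poly(A) tail and add extra bases at the first-strand junction, while much longer sites can cost efficiency.
3. Make capped, DNase-treated RNA and check its integrity. Keep your encoded tail, which ORF2p binds.
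4. Nucleofect alongside RT-dead ORF2p, no-nickase and template-only controls.
5. Sort after a week and look for nuclear rim fluorescence.
6. MiSeq both junctions, scoring each separately and allowing for indels of tens of bases, and long-read sequence the whole insertion.

Move to iPSCs after three independent successes, keeping Cas9 HDR as your fallback.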